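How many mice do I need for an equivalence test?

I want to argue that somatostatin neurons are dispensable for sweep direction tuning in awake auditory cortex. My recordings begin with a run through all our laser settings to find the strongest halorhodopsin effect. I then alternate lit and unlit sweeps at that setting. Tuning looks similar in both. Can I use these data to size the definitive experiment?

Not yet. Strong silencing can erase sound responses and leave cortex irreversibly bursty, so your opening run may have compromised both trial types. More mice would only repeat that bias. Without a pre-light baseline, your null is unresolved.

Pilot unexposed mice. Record first, raise the light from dim, and stop at the first clear increase in spontaneous firing, since brightness alone does not measure suppression. The risk is unquantified and labs' results differ, so compare light-off rates, burstiness, and sound responses before calibration, afterward, and at the end. Size your experiment from stable recordings.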